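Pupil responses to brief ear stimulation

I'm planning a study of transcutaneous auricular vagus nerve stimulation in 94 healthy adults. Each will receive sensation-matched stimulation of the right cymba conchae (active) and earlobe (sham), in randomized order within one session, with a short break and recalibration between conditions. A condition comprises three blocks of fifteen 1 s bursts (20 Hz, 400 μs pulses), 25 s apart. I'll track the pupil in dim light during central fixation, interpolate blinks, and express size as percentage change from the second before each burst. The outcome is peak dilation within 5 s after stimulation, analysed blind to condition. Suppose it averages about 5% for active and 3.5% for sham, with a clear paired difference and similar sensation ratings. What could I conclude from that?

Let's first ask whether one burst contaminates the next baseline. Dilation after a 1 s stimulus usually subsides within about ten seconds, so 25 s leaves ample recovery time. A slower shift is possible, but for the same absolute dilation to read as 5% versus 3.5%, the sham baseline would need to be about 40% larger. That is implausible here. A smaller shift could alter responsiveness somewhat, which we can check from the raw baselines, and randomized order balances general drift.

Next, taking a peak picks up spontaneous fluctuations, so both percentages may overstate the evoked response. That inflation should be similar in both conditions and largely cancel in the paired difference.

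Finally, could the active site simply feel more arousing? With matched sensation and similar ratings, a difference in perceived intensity is unlikely to explain the gap, although the sites still differ in their nerve supply.

We can conclude that brief right cymba conchae stimulation produces greater transient pupil dilation than sensation-matched earlobe stimulation, by about 1.5 percentage points under these settings. That is consistent with auricular vagal input engaging brainstem arousal systems, including the locus coeruleus, although pupil size alone cannot identify that pathway.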